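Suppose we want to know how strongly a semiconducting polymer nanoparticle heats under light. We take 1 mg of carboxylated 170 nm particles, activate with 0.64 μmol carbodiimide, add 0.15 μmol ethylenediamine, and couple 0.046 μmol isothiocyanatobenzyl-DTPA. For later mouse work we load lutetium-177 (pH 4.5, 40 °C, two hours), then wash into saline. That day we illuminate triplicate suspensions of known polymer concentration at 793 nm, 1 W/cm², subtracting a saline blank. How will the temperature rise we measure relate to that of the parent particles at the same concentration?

Your heating depends on how much 793 nm light the conjugated polymer absorbs and how much of that becomes heat, so the question is whether labelling changes either.

The coupling targets surface carboxyls and amines, while most of the absorbing polymer lies inside a 170 nm particle. Two hours at pH 4.5 and 40 °C is mild for such backbones, and neither DTPA nor lutetium absorbs at 793 nm. Even some fluorescence quenching would add little heat, since these particles generally already dissipate most absorbed energy that way. Radiolysis would have to destroy a sizeable fraction of the chromophores, which is unlikely within a day at ordinary labelling activities. Decay heat is negligible, at roughly 2 μW per 100 MBq.

Diamine bridging or transfer into saline could cause some aggregation, but it would take substantial clumping or settling to change the heating. You are using modest amounts of reagent, and working at known polymer concentration accounts for washing losses.

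You should measure essentially the same blank-subtracted temperature rise as for the parent particles, within experimental scatter, provided volume, vessel, beam size and exposure time match. It is a fair measure of the parent particles' heating.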